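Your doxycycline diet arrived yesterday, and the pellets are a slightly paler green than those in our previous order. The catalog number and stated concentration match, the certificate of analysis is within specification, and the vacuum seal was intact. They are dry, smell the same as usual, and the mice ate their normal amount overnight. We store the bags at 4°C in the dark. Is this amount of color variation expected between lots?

Yes, a slight difference in shade between lots is normal. The green comes from a food dye added to distinguish medicated diet from ordinary chow, and it varies with the base ingredients, pelleting and drying. It doesn't indicate how much doxycycline is present. With a certificate within specification, an intact seal and normal intake, you can go ahead and use this lot as usual.

Your storage is right, too. Let each cold bag reach room temperature before opening so that moisture doesn't condense on the pellets, replace the food in the hoppers about weekly, and use it by the labeled expiry date. Note the lot number and changeover date in your records, as you would for any new batch.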